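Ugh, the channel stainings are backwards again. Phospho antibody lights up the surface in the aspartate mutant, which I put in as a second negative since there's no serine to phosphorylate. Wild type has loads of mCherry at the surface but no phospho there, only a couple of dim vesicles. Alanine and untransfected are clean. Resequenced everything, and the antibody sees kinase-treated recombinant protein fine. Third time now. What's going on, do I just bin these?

Don't bin them, as this is probably a working antibody. Aspartate mimics phosphoserine, and some phospho antibodies bind it. Every mutant channel then carries an epitope that phosphatases cannot erase, so the surface lights up. Alanine and untransfected are your real negatives, and both are clean.

In wild type, mCherry shows every channel, but probably only a small fraction is phosphorylated, and those vesicles may be it. The channel could be phosphorylated inside the cell, or internalized or dephosphorylated soon after modification at the surface. Check your existing images for overlap with mCherry, and count vesicles against alanine at matched expression.

Next time, activate or coexpress the kinase, and separately try 50 nM calyculin A for 10 to 15 minutes, fixing before the cells round up. Also try trapping the internal pool, with brefeldin A if your channel's recycling is sensitive to it, or 100 nM bafilomycin A1 for two hours. Give the negatives the same treatments, and score surface and interior separately. Treat duplicate fixed, permeabilized coverslips with lambda phosphatase. Wild-type signal should rise, perhaps only inside, and vanish with phosphatase, while aspartate stays bright and alanine stays blank. If you want to test internalization, block it with dominant-negative dynamin and look for surface signal appearing.

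If wild type won't budge, immunoprecipitate through mCherry and blot. A good phospho band suggests phosphate loss or masking during staining, so add phosphatase inhibitors to the fixative or try methanol. No band suggests the site is barely used in these cells. Either way, keep the aspartate mutant as a handy control that the staining worked.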